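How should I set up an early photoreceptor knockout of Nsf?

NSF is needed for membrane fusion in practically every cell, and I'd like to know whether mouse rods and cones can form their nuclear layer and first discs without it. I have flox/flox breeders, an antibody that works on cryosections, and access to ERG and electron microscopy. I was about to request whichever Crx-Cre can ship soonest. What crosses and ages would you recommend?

Request the 219-kb BAC-Crx-Cre by name, even if it ships later, and make sure that is really what the supplier holds. The line made with a 12-kb promoter fragment would also remove Nsf from the retinal pigment epithelium (RPE) and some brain regions.

That can reverse your answer about layering. For a gene needed everywhere, the 12-kb line can give you whorls in the outer nuclear layer, followed by small pups with malocclusion that die young. The BAC line, which has no detectable RPE recombination, can give normally growing mice with neat layers and no outer segments. Both may have terrible ERGs, so recording won't tip you off.

Once the mice arrive, cross them to a tdTomato reporter. You want red photoreceptors beside dark RPE. Check the bipolar cells as well, since Crx is expressed there.

Then put Cre-positive flox/+ mice with your breeders. Assuming no linkage, you'll get about a quarter knockouts and a quarter Cre-negative flox/flox controls. If the knockouts can breed, mating them to flox/flox gives half of each. Use your antibody on sections, because NSF from the inner retina could swamp the loss on a western.

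At postnatal day 9, do histology for layering and electron microscopy for basal bodies, connecting cilia, and nascent discs. Run ERGs at roughly day 15 and section again at day 17. Don't wait a month, when degeneration could have erased the distinction between never developing and dying.

If you see whorls, slow growth, or odd teeth, hunt for deletion outside the neural retina before blaming photoreceptors. If you see nothing, think about compensation. Don't take healthy hets as proof of specificity, since one copy may be enough elsewhere.

I should add that this is extrapolated from one gene pair. The RPE explanation is reasonable but unconfirmed, and Cre timing or strength could matter, so do run that reporter cross.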